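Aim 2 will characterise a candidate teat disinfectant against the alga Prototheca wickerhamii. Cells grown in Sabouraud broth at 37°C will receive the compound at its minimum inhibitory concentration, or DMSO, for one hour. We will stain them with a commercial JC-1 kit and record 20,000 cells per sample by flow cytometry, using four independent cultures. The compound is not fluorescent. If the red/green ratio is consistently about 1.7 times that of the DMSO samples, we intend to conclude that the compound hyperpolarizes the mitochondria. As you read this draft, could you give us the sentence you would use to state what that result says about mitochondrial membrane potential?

It helps to start with what makes JC-1 turn red. The dye is green when dilute and forms red aggregates when concentrated. Mitochondria concentrate it according to their voltage, but the amount they accumulate also depends on how much reaches the cytoplasm. Taking a ratio helps correct for cell size and mitochondrial content, yet it does not cancel differences in dye supply, because aggregation rises steeply with concentration.

Several ordinary worries are small here. Your compound is not fluorescent, and Prototheca has no chlorophyll to contaminate the red channel. The DMSO samples account for the solvent, while four independent cultures and 20,000 cells each should make a consistent 1.7-fold shift believable. Replication cannot, however, tell you what caused the shift.

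Now follow the dye into the cell. Prototheca has a tough, poorly permeable wall, and a kit's staining conditions may leave untreated cells far from fully loaded. A disinfectant at an inhibitory concentration could well loosen that barrier, alter the plasma membrane or impair pumps that expel dye. More JC-1 would then enter, and the ratio could rise with mitochondrial voltage unchanged. Because damaging the cell surface is a common way for disinfectants to work, this possibility is directly tied to your treatment.

You might expect the kit's uncoupler control to settle the matter. If it abolishes the red signal, you learn that the signal needs polarized mitochondria. However, extra dye entering normally polarized mitochondria would be lost in just the same way, so that control cannot establish hyperpolarization.

I would write: "Treatment increased the JC-1 red/green ratio approximately 1.7-fold relative to DMSO; this does not by itself establish mitochondrial hyperpolarization, because altered dye entry or retention could produce the same change." Increased loading is only a risk at this stage, but I am quite sure this experiment cannot distinguish it from a change in potential.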